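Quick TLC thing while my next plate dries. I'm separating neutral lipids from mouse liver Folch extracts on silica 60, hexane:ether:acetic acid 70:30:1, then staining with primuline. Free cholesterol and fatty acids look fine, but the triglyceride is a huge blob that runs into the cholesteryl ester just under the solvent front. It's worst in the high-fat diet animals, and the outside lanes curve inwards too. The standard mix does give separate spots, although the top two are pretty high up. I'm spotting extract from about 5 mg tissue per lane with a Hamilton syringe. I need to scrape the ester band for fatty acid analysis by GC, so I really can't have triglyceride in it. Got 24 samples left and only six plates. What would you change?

Your solvent is too polar for that pair, and the triglyceride is overloaded.

1. Switch to hexane:ether:acetic acid 90:10:1, which drops triglyceride well below the ester. Cholesterol will sit near the origin.
2. Apply 2 cm streaks, cutting high-fat samples to about 2 mg tissue.
3. Line the tank with filter paper, equilibrate for 30 minutes, and leave 2 cm margins to straighten the lanes.
4. Test your fattiest extract at 1, 2 and 5 mg on one plate. Assuming 20 cm plates, the other five each fit five samples plus standards.

If GC needs a load that still overlaps, isolate the esters on silica cartridges with 1 to 2% ether in hexane. Add cholesteryl heptadecanoate before separation for quantification, and scrape a blank zone for background.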